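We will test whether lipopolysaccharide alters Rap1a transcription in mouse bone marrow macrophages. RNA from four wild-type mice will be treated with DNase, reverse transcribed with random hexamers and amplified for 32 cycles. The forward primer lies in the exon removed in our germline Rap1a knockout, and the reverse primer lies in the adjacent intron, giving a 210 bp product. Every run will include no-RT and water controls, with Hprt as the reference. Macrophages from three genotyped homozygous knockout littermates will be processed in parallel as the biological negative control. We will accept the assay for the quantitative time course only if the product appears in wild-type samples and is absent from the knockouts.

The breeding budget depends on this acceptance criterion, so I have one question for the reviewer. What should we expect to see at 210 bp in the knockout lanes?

A 210 bp product requires both primers to bind, and the forward primer's site lies in the exon that the knockout removes. The mutant locus may well still be transcribed, and its transcripts may still contain the intronic site, but the reverse primer alone cannot support exponential amplification. Because the deletion is germline and the animals are genotyped homozygotes, there is also no population of macrophages that escaped recombination, as there might be with a conditional allele.

Related sequences are an unlikely source of a band. Rap1b resembles Rap1a in its coding sequence and could conceivably bind the forward primer, but it should not offer a matching intronic site at the same distance. A processed pseudogene would lack the intron altogether. Carryover of wild-type product remains possible, as in any PCR, and the water controls are there to reveal contaminated reagents.

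The intronic primer means that the assay reads unspliced RNA, which suits a question about transcription, and random hexamers will copy that RNA. It also means that wild-type genomic DNA would give the same 210 bp product. The knockouts cannot expose that problem, since their DNA lacks the forward site too, but the DNase treatment and no-RT controls already address it. Finally, a knockout lane could be blank because extraction or reverse transcription failed, and Hprt amplification from the same cDNA will exclude that explanation.

I expect no band at 210 bp in any of the three knockouts, and I am confident of that. The acceptance criterion is sound, and the work should proceed as proposed.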